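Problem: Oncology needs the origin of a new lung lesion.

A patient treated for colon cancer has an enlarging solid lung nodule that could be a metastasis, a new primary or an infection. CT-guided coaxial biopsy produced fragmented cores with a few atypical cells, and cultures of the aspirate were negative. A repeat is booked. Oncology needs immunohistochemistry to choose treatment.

Action: Staining requires tumor cells, and any in the first aspirate were lost to culture. This time, take cores, then aspirate through the same introducer with a 10 mL syringe before withdrawing. Reserve sterile microbiology portions and place the remainder in formalin for a cell block. Stain whichever specimen contains tumor. Blocks detect fewer cancers than cores but catch different ones, so submitting both may roughly halve missed diagnoses without another needle. Evidence is limited, so log how often the block alone provides the answer.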